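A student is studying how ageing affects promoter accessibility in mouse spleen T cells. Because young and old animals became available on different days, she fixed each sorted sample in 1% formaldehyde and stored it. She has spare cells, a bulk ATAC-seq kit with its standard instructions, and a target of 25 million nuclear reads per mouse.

**What would a quick run by the kit's instructions get wrong?**

It would probably understate how sharply promoters stand out. The standard 37 °C tagmentation is meant for native nuclei, whose transcription start site (TSS) enrichment falls with heat. Fixed nuclei respond in the opposite direction, gaining about 1.5-fold at 55 °C. She should plan 30 unshaken minutes at 55 °C for both age groups.

**How can she tell whether this holds in mouse T cells?**

She must check, since the support comes from one human line. She should tagment spare cells at each temperature and compute peak aggregate TSS coverage relative to coverage 2 kb away. Alongside it belong the mitochondrial fraction and the fraction of nuclear reads in pooled peaks, which may barely move despite a real gain.

**What does the warmer reaction cost?**

Mitochondrial reads increase and enhancer coverage dips slightly. If half her reads are mitochondrial, she needs at least 25 million / (1 − 0.5), or 50 million. Were enhancers or cost her priority, 37 °C would remain reasonable.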